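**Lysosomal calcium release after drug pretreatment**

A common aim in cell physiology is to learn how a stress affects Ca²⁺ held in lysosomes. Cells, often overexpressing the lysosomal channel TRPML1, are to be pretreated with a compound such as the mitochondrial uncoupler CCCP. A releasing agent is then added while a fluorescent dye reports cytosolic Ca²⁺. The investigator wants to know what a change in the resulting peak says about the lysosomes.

The answer depends on the releasing agent. GPN acts independently of TRPML1 and roughly reflects store content. ML-SA1 opens TRPML1, so its peak also reflects the state of the channel. Although the responses usually track each other, one cannot always be inferred from the other. In overexpressing cells, an hour in 10 μM CCCP diminishes the GPN response and augments the ML-SA1 peak.

CCCP increases basal TRPML1 current in such cells by way of reactive oxygen species, and it increases agonist-evoked current at endogenous channel levels. Sensitization is thus the likely source of the larger peak, though loss of mitochondrial Ca²⁺ uptake may play a part.

The divergence is established only for the conditions stated. For native channels, other exposures, direct oxidants or any other pretreatment that may activate TRPML1, use the following procedure.

1. Prepare treated and vehicle sister coverslips, assigning just one probe to each to avoid prior depletion.
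2. Image with Fura-2 in Ca²⁺-free solution containing 1 mM EGTA.
3. Verify that GPN and submaximal ML-SA1 both evoke clear, unsaturated responses after vehicle.
4. Compare treatment with vehicle in at least three experiments.
5. Report both responses if they change differently. This demonstrates divergence but leaves its cause open.
6. If they move together or remain unchanged, record lysosomal currents before dismissing sensitization.

This pairing has not been calibrated against direct measurement of the store. It also cannot prove that TRPML1 drains the lysosomes, since a channel-independent loss can yield the same pattern. That claim requires a demonstrated fall in luminal Ca²⁺ that depends on TRPML1 activity.

Both responses should decline when the store is nearly empty, or when it falls with channel number, gating and clearance unchanged. After CCCP, measure both, and describe the agonist peak as release rather than store size.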